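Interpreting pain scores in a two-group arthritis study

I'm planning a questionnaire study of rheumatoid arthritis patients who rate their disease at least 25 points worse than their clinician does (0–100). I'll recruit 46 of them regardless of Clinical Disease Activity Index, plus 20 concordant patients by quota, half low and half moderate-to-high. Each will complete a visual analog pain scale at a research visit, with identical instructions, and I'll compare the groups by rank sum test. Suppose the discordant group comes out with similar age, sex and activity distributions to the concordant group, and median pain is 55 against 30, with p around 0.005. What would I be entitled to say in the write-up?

The first thing I'd check is whether the groups simply contain different mixes of mild and active arthritis, since you recruit one freely and the other by quota. To produce a 25-point pain gap, though, the discordant group would need to be heavily shifted towards active disease, and you are supposing similar distributions. Small residual differences won't plausibly do that. Also, the Clinical Disease Activity Index includes the patient's global rating, so at equal totals your discordant patients will tend to have slightly lower joint counts or clinician ratings. That works against more clinically evident arthritis as the explanation. Showing the components, and pain within each activity band, would make this clear.

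The other consideration is that pain and patient global ratings are closely related self-reports. Selecting people who rate their disease worse than their clinician does will tend to select people who report more pain, and that overlap could account for much of the gap. It doesn't make the difference false, because whether pain accompanies discordance is what you are asking. It does mean the finding is unsurprising and cannot identify the source of the pain.

You would be entitled to write: "Patients who rated their disease at least 25 points worse than their clinician reported more pain than concordant patients (median 55 versus 30, rank sum p ≈ 0.005), with similar age, sex and disease activity distributions." Add interquartile ranges and a confidence interval for the shift, and explain that the comparison group was recruited by quota. The observed difference is clinically substantial, and you can suggest pain as a contributor to discordance. Whether it causes the discordance, or reflects central sensitisation, joint damage or inflammation missed on examination, remains open.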